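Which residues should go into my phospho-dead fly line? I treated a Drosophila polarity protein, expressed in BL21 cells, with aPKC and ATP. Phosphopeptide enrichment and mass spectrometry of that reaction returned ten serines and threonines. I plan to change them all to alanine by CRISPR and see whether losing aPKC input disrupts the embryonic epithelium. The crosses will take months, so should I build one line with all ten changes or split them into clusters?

Find out which of the ten depend on aPKC before you design any line. Protein from bacteria can give well-scored phosphosites with ATP alone, and these can make up something like half of a list. Mutating them could produce a phenotype that you would wrongly blame on lost aPKC input.

Set up at least three reactions with kinase and three without, using one substrate batch and ATP throughout. Spike in β-casein, then digest, enrich and analyse them identically, running the controls first. Replication matters because background comes and goes, and a single control can easily miss it.

Count detections per site, extract peak areas even from runs lacking an identification, and normalise to the casein. Shortlist sites that appear consistently with kinase and are either absent from controls or increased well beyond replicate scatter. Confirm the key ones by comparing radiolabel incorporation into wild-type and alanine proteins. Your flies can then test whether they matter in vivo.

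Reports of this background vary between labs, so check your batch before assuming any proportion.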